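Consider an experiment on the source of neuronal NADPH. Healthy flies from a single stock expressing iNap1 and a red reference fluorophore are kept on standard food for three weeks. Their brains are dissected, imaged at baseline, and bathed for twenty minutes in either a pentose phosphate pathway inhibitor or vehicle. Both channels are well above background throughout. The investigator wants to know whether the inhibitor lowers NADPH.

The duration of the metabolic disturbance determines how such recordings should be handled. When antioxidant metabolism is impaired for days or weeks, protein sensors may go dark more readily than in equally old controls. Those designs call for proof of sensor function in every group at every age, together with an independent damage marker.

Here the disturbance lasts twenty minutes. The preceding three weeks were ordinary ageing, shared by both groups, and each brain supplies its own visible baseline. The usual analysis therefore applies.

Subtract background from each channel and calculate R, the iNap1 signal excited at 405 nm divided by the reference signal. For each brain, divide the final R by the baseline R. Compare these values between inhibitor and vehicle, treating each brain as one replicate. The vehicle group accounts for drift and bleaching.

Keep the routine controls for pH and saturation, since tight NADPH binding can hide a modest decline. With those satisfied, a larger fall under the inhibitor indicates lower NADPH. No age series or late damage stain is required.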